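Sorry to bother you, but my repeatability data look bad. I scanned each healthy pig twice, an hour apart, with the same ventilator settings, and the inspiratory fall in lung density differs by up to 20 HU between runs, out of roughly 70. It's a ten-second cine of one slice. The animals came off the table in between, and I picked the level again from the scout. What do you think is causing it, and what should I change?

My best bet is that you aren't imaging the same tissue twice. A level picked from the scout can easily be off by a centimetre, and the density swing varies along the lung, especially near the diaphragm. Compare vessel and airway branches in the two end-expiratory frames. If they differ, choose the level from a short end-expiratory helical scan, using a particular bifurcation as your landmark.

If the anatomy matches, suspect a change in lung state, because even healthy anaesthetised pigs develop dependent atelectasis within an hour, particularly after disconnection. Look for a denser dorsal lung at end-expiration. Give the same recruitment manoeuvre before each run, such as 30 cmH2O for 15 seconds while watching blood pressure, then wait five minutes at your usual PEEP. Check delivered tidal volume too, since it changes with compliance on pressure control, and rule out spontaneous efforts.

Finally, ten seconds captures only a few breaths. If the swing varies between them, record at least five and average it, using the same lung mask rules throughout.

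On the next pig, scan twice without moving it, then take it off, reposition it and scan again straight away. That separates measurement noise from the effect of handling. If repositioning still dominates, keep the animals on the table or measure whole-lung density during inspiratory and expiratory holds.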